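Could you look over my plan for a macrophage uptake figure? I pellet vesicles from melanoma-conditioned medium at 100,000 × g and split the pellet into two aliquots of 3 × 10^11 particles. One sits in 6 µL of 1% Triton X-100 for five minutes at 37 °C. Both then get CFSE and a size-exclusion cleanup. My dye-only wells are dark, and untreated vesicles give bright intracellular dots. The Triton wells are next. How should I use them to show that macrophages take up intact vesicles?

Your Triton goes into a crude pellet before the dye does, so whatever survives or aggregates can still be labeled and elute with the vesicles. Those wells may be about as bright as the untreated ones, despite dark dye-only wells.

First, establish what the treated eluate contains. Compare both eluates by particle count, fluorescence and electron microscopy. Remaining bilayers mean incomplete lysis. Fluorescent particles lacking bilayers suggest aggregates, which would justify a density gradient.

Detergent molecules per lipid are roughly 10^11 × microliters of 1% Triton / particle count. You have about two, which may be marginal. Pilot larger volumes and longer incubations, and inspect again, because these are not validated fixes.

Next, dose equal eluate volumes, adding buffer and processed unconditioned-medium wells. Dilute the untreated sample to confirm that you could detect a loss. From thresholded fluorescent area, calculate 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across preparations.

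A low value supports a detergent-sensitive source. A high value leaves vesicle uptake unresolved, so label the figure "cell-associated CFSE-labeled material."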